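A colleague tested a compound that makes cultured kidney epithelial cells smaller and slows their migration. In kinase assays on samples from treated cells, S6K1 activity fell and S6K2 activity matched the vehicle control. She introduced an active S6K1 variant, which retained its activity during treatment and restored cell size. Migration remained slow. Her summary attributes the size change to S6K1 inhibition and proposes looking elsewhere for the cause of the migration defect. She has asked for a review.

Her reading is sound. An unrescued output would call for separate isoform knockdowns if the compound had also suppressed a related kinase that her construct did not replace. However, S6K2 kept its normal activity, so she has restored the only family member that was inhibited. The recovery of cell size shows that the replacement functions in these cells. She can report that the compound reduces size through S6K1 and most likely slows migration by another route, and she should begin that search as proposed.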